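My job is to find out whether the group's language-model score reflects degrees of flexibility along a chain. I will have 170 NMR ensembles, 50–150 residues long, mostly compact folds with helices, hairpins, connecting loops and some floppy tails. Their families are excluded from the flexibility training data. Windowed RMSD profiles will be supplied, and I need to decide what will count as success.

Memorised answers would be the first objection, but the family exclusion covers that.

I'm more interested in how much of each profile could be guessed from a rough sorting of its positions. If some sorts run high and others low, a model gets much of the ranking right just by knowing which is which. A language model may well recognise secondary structure, and loops usually spread more than helices or hairpins. So I could get a healthy correlation, and announce that we predict degrees of flexibility, when all we do is find loops. Trimming the tails wouldn't prevent this, because the connecting loops would remain.

Success will therefore mean beating coil > strand > helix. I'll code PSIPRED's calls as 3, 2 and 1, avoiding the deposited assignments, which our model never sees. With so many ties, I'll calculate Spearman as the Pearson correlation of averaged ranks, separately for each protein. For scale I'll run CABSflex on one conformer each; about 0.7 is typical even with the structure known, so 0.6 from sequence would be very good. The decision itself will rest on our correlation minus the rule's, which must have a positive median and pass a Wilcoxon signed-rank test.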